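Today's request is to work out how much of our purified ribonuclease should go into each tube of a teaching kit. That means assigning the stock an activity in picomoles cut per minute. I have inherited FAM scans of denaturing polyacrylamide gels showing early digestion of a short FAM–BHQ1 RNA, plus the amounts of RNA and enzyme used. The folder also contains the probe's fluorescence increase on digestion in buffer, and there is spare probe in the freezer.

My dispensing volume depends on converting bands into moles. That buffer ratio is tempting, but BHQ1 can lose most of its effect in these gels, probably by chemical modification. Uncut RNA can exceed half the product's brightness, so I could badly underestimate activity and overfill every tube.

The effect's size isn't established for our probe. I'll run equal amounts of undigested and completely digested RNA and calculate f as digested intensity divided by undigested intensity. Each sample's cleaved fraction is then product/(product + f × intact). Multiplying by input picomoles and dividing by minutes gives my activity.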